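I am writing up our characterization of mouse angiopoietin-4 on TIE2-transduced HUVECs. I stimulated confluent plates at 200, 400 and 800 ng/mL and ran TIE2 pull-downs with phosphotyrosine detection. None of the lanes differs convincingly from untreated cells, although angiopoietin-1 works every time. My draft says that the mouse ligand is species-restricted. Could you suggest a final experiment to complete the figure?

A pull-down reports the average state of TIE2 throughout the cell, so activation confined to junctional puncta can almost disappear. Mouse angiopoietin-4 can behave this way on human cells, and your claim depends on examining those sites.

Seed coverslips and let the monolayers close. Apply your three doses for an hour, alongside vehicle, angiopoietin-1 and angiopoietin-2, which relocates TIE2 while barely activating it. After fixation, label nuclei, total TIE2 and phospho-Tyr992. Keep acquisition identical and below saturation.

Have a blinded colleague trace a few hundred random junctions per treatment using only total TIE2. For every trace, compute (phospho − background)/(total − background). Repeat for at least three independent experiments, and compare experiment means.

A reproducible increase over vehicle changes your conclusion to "weak, junction-localized agonism," with the blot showing how small the overall response is. Confirm that soluble TIE2 blocks it. Only negative imaging with successful controls would support "inactive under the conditions tested." Give the lot and doses either way, since few ligands have been examined like this.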